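Normal serotonin three months after a chemical lesion of rat orbitofrontal cortex might suggest that the lesion failed. In fact, serotonin can plunge and then recover, probably as fibres regrow from surviving cell bodies.

Matching harvest temperatures in boxes of insect larvae mislead too. Each moist feed warms on its own timetable, so one may have overheated days before, with any harm blamed on its nutritional value. Both final readings conceal an earlier difference.

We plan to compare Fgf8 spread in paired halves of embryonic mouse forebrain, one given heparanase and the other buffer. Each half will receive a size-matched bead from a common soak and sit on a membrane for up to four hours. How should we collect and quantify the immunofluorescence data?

These cultures also keep changing after the intervention, so their end state may hide their beginning. The gradient, like serotonin, changes course: treated tissue is brighter than control at one hour and nearly blank at four. Late sampling would understate spread.

Bead strength, like feed temperature, is only assumed to stay equal. It roughly halves in treated tissue by four hours, so follow the source as well as the gradient.

1. Fix separate pairs at one, two and four hours.
2. Measure a thin band just within each bead's outer edge, at a common, unsaturated exposure.
3. Measure tissue in 10 µm rings to 200 µm, subtracting blank-bead background from both measurements.
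4. Compare tissues where bead signals match. Where they differ, report depletion and use the earlier, matched times.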